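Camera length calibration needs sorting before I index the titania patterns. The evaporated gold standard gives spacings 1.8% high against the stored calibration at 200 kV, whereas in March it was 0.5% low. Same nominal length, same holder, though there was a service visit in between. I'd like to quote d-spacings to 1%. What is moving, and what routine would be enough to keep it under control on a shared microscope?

Most likely the service changed the lens settings or stored calibration, so ask the engineer. Specimen height, diffraction focus and lens hysteresis can also contribute. For 1%, do this each session:

- Set standard objective current, and focus using stage height.
- Normalise the lenses, use the same parallel illumination, and focus the pattern consistently.
- Record gold before and after the titania, without touching the lenses.
- Fit whole rings, since ellipticity alone can reach 1%, using 2.355 Å for gold 111.

Reload the gold three times as a check. Agreement within about 0.3% points to a fixed offset, while scatter points to setup. If scatter persists, evaporate gold onto the specimen grid. Index existing patterns now, but quote 1% only where you have same-session gold.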